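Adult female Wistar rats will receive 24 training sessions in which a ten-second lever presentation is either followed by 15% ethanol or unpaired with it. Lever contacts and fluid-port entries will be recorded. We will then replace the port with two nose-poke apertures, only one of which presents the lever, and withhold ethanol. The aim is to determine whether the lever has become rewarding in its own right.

We will test on four consecutive days, since ethanol-cue reinforcement can be missed initially, appearing only in some later sessions and only in lever-engaging rats (sign-trackers). A group-by-aperture-by-session model will estimate paired minus unpaired differences in active-minus-inactive pokes. Prespecified, multiplicity-corrected contrasts will cover each day and compare sign-trackers with other paired rats.

Brief habituation will not replace any test, as it cannot ensure a first-day effect and masking by exploration is unproven. We will check the timing ourselves, because the delay comes from one laboratory, while food cues elsewhere commonly work in one session without reported habituation.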